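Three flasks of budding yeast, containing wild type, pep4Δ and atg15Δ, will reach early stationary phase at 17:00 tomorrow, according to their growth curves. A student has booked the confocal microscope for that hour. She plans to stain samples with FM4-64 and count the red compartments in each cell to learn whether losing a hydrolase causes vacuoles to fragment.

Start with what produces a red object. Dye enters the plasma membrane, crosses endosomes and finally reaches the vacuole. After a chase of length t,

red compartments(t) = labelled vacuoles(t) + labelled transit compartments(t).

The count represents vacuoles only when they are labelled and the last term is small. Reaching that point takes about 0.5 hours in log phase, but wild type needs a budget of about 3 hours in early stationary phase. Both mutants are slower still, so their transit term often remains substantial at 3 hours. A shared chase could therefore produce apparent fragmentation even with identical vacuoles.

It follows that t must be found for each strain. On pilot cultures of the same age, score rims and surface or punctate signal at 3, 4 and 5 hours. Choose the first time giving reliable rims, confirmed by transmitted light. Then

washout time = imaging time − t.

Wild type is washed at 14:00, while a mutant needing 5 hours would be washed at 12:00, alongside a wild-type control. The evidence is qualitative, and no chase is guaranteed to work in the mutants. If transit signal remains, count vacuoles by an independent means.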